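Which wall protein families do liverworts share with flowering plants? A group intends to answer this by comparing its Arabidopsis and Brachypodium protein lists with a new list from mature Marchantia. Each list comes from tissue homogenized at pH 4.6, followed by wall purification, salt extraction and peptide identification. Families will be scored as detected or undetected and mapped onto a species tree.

Detecting a family requires recoverable, recognizable peptides. Homogenizing Marchantia mixes phenolics with oxidizing enzymes, and the dark products can bind proteins, mimicking evolutionary absence even when total phenolics are ordinary.

Gel filtration cannot remove these products, so protection must precede homogenization. DTT acts through its thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). With pKa 9.2 and pH 4.6, that is about 1/40,000, which probably explains why DTT alone fails.

TCEP needs no thiolate. Therefore, combine 10 mM TCEP, 20 mM DTT and PVPP, restore pH 4.6, and only then homogenize. Identification gains remain unmeasured, so check replicate consistency before scoring absences.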